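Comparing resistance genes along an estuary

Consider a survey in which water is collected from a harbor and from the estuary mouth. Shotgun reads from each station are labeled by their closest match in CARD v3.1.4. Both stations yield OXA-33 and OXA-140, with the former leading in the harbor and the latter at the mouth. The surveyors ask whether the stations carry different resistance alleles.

Compare the references before comparing the stations. These two entries are both exact fragments of OXA-4, so a change in their ranking does not establish a change of allele.

Align them with all OXA-1 family sequences in the database, and pool each with whichever complete allele wholly contains it, retaining multiple candidates where necessary. Let that alignment choose the candidate instead of defaulting to the well-known OXA-1. Assemble each station separately and check its complete gene against full-length references. Claim different alleles only if sequence differences are supported when the reads are mapped back.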